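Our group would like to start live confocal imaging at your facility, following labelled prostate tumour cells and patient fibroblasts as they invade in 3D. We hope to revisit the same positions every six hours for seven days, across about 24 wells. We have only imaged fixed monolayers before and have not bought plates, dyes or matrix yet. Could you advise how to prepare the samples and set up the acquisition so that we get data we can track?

I'd use glass-bottom 96-well plates, with one spheroid of about 1,000 to 2,000 cells per well in 2 mg/mL collagen I. Embed them over a thin, preset gel layer, within the objective's working distance. Add Matrigel if the tumour cells struggle.

Label the populations with stable green and red nuclear proteins. CellTracker dyes are easier for patient fibroblasts, but fade within days.

Start with a 10x dry objective, 200 to 300 µm stacks at 5 µm steps and low laser power. Keep the plate humidified at 37°C and 5% CO2, with saved positions and hardware autofocus.

Six-hour intervals capture overall invasion, but tracking individual cells needs frames every 10 to 20 minutes, so add short overnight sessions. First, book a 48-hour pilot with unimaged controls to check phototoxicity. Keep those gels for all seven days, since fibroblasts can contract collagen late and ruin your saved positions. If they do, try 4 mg/mL Matrigel alone, checking that your cells still invade.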